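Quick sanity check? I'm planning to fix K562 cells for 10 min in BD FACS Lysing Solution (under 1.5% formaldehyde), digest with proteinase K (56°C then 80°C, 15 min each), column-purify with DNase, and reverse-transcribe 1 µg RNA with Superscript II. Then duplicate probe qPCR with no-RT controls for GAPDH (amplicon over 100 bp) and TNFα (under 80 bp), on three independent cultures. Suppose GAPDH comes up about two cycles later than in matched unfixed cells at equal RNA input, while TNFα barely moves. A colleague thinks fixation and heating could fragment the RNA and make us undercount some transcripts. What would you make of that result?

Follow the RNA through your protocol. The cell is permeabilised and fixed within minutes, while its transcripts pick up formaldehyde adducts and crosslinks to protein. Proteinase K frees them, and the 80°C step reverses many adducts while adding some strand breaks. Superscript II then stops at a break or a blocking adduct. A damaged molecule still counts towards your 1 µg, but only amplifies if the enzyme gets from its primer through the whole amplicon. Your colleague's mechanism is therefore reasonable, although after such brief heating, leftover adducts could matter as much as fragmentation.

Could TNFα only look stable? A dying cell might mount a stress response, but it would need to make about four times as much transcript to hide an equal loss, which is unlikely while being permeabilised and fixed. TNFα is also probably scarce in K562, so residual genomic DNA could hold its Cq steady. No-RT wells that are negative, or at least five cycles later, would dismiss that.

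I would be more careful about blaming amplicon length alone. Two cycles means roughly 75% fewer usable templates. If random damage did that over, say, 120 bases, a 75-base target should still slip by roughly 1.2 cycles. A nearly unchanged TNFα suggests either a much longer GAPDH amplicon or a contribution from priming distance, sequence or recovery. With oligo(dT), the whole stretch from the poly(A) tail must survive.

I would read your result as a roughly fourfold, assay-dependent undercount of GAPDH caused by processing, as your colleague suspects, though it does not prove fragmentation. Normalising to GAPDH would create a false fourfold rise in TNFα in the fixed cells. Use random hexamers and similarly short amplicons, and compare short and long GAPDH assays on the same cDNA. Rescue by the short assay would confirm length-dependent damage, and an electrophoresis trace would show whether the RNA is actually broken.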